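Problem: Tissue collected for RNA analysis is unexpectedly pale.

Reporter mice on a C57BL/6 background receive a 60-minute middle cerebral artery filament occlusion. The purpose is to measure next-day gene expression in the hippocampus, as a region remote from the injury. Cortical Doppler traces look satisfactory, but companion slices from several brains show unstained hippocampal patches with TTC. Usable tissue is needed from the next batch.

Likely cause: The common carotid was closed during occlusion. Many C57BL/6 mice need it to supply the posterior cerebral artery, so even temporary clipping can infarct the hippocampus. Doppler over the middle cerebral territory misses this.

Remedy: Make three changes together. Keep the common carotid flowing. Put a releasable tie on the pterygopalatine artery to curb collateral supply. Choose a coating of about 1.5 mm, which avoids covering the posterior artery's opening.

Verification: Success varies among laboratories. Stain posterior sections from a few mice of your line before collecting RNA.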